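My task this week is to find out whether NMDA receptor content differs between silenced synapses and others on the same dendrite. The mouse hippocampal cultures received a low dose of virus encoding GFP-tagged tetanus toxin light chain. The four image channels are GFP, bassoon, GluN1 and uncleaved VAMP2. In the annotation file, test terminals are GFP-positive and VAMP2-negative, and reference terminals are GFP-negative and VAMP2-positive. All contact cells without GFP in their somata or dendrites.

Most people would start by subtracting the GluN1 signal at nearby reference synapses from that at each test synapse. I want to check what qualifies a terminal as a reference before doing the same.

That subtraction goes wrong when missing GFP is the only qualification. The toxin can strip a terminal of VAMP2 while its reporter stays below detection, which puts silent synapses among the controls and shrinks the difference. In that case I would want green terminals from sister cultures given a reporter-only virus.

In this file, however, each reference terminal has uncleaved VAMP2 in the very image being measured. A dark terminal that had lost its VAMP2 would never have entered the group. The neighbor comparison is therefore sound, and it has the advantage of holding the receiving cell and the network constant.

I will measure background-subtracted GluN1 with the labels hidden, take differences within dendrites, and summarize them by coverslip, allowing for preparation. Then I will report the estimate and its interval as usual.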